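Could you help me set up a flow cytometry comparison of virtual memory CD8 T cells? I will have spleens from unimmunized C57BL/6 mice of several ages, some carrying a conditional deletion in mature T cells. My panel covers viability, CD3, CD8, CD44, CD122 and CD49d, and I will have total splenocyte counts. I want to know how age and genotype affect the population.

Your panel needs one more reagent, anti-Ly49C/F/I/H (14B11), on a fluorochrome of its own. As it stands, it will merge Ly49+ and Ly49− cells, which have different genetic requirements and age differently. Removing T-bet from mature T cells, for instance, detectably lowers only the Ly49− fraction, so a merged count dilutes the loss and cannot tell you which cells were affected.

Start with a small run, because the outcome is not consistent across labs. A few animals per age and genotype will do, although groups older than 20 months should be larger.

Select live, single CD8 T cells and draw your CD44hi CD122hi CD49dlo gate. In each animal, record what proportion of that gate stains for Ly49. Multiply the gate's frequency by one minus that proportion to get the Ly49− frequency, and use your splenocyte counts to obtain numbers per spleen.

Now run each planned comparison on the whole gate and again on the Ly49− cells alone. Where the conclusion holds, the whole gate is adequate for counting. Where it shifts materially, carry the split through every group of the main experiment and publish the two fractions with their sum.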